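Detergent partitioning is meant to help tell you whether a protein has a lipid anchor, since the lipid drags it out of water. But an aggregated protein partly stays behind, probably with its anchor trapped inside the aggregate. You have to denature it to see what it carries.

Now think of locating RNA on the DNA strands of a bacterial biofilm. Preserve the strands perfectly and your probe can't get in. Digest them slightly and the RNA lights up, but overdo it and the strands dissolve. In both cases, controlled damage improves detection.

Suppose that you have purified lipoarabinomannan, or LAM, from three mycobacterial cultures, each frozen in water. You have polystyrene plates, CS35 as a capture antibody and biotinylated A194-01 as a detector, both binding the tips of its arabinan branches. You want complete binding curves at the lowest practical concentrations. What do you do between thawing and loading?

Once again a reagent must touch one small part of a native structure, and it overlooks whatever is covered. The tips are our anchor or RNA. What covers them is probably esters, notably succinate. Load the LAM untouched, and you'll underrate your assay.

The useful damage here is mild alkaline deacylation, after which this sandwich saturates at about 8- to 10-fold lower concentration. What else do we destroy? The base takes off LAM's fatty acids, so if you coat it directly onto plastic, treatment looks harmful. Capture it with antibody and there's no net penalty. So bring a portion to 0.25 N sodium hydroxide, start with two hours at 37 degrees, neutralize and desalt. Then run it beside carbohydrate-matched native LAM, taking the treated series three or four twofold dilutions further.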